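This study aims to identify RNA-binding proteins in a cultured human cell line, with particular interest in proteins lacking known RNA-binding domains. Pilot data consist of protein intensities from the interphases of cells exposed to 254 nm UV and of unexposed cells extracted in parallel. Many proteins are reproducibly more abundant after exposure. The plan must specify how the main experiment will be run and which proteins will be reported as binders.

We will pool isotope-labeled irradiated and unirradiated cells before extraction and require an RNase-dependent gel shift for every binding claim. Free protein is recovered more efficiently when crosslinked complexes are present, so separate controls underestimate background in every replicate. Pilot hits will accordingly be described as "UV-enriched candidates."

1. We will label two populations by SILAC, irradiate one, and combine equal amounts. Free protein from both will then be carried through equally.

2. We will emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and alternate gentle inversion with one-minute rests at least five times. After vortexing, pelleting and rinsing with 95% methanol, we will deplete DNA and repeat. Conditions will be tuned to retain RNA while minimizing RNase-insensitive protein.

3. From the irradiated (CL) and unirradiated (nCL) intensities, we will calculate the bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL), and the bound fraction, (CL − nCL)/(CL + nCL). These describe recovered protein and do not measure occupancy in cells.

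4. We will estimate purity as the sum of CL − nCL across proteins divided by total intensity, aiming for about 90%.

5. We will rank candidates by S/N and abundance alongside established binders. Scarce proteins and those with S/N below 1 will be distrusted regardless of significance. Comparisons between conditions will require S/N above 3.

6. Using material reserved before protease digestion, we will immunoblot equal aliquots with and without RNase. Binding requires a stronger band at the normal mass after treatment, quantified as S/N = (treated − untreated)/untreated. Controls will include unirradiated material, nucleolin as a known binder, β-tubulin as a negative control, and an RNA stain to confirm digestion.

Absent or unchanged bands will be recorded as unproven, since excess free protein can hide a shift and rare or poorly crosslinking binders may escape detection. Those candidates will need an independent in-cell assay.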